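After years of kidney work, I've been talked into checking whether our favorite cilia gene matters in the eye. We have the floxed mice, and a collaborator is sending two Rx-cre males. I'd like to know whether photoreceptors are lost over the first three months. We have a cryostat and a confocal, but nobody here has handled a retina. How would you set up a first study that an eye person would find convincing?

I'd build the study around outer nuclear layer thickness, the standard measure of photoreceptor survival, at two weeks, one month and three months. That separates abnormal development from later loss.

- Cross the males to your floxed females, then cross Cre-positive offspring back to flox/flox. Aim for five or six mice per genotype per age, including Cre-positive heterozygous littermate controls.
- Genotype the founders for rd1 and rd8 first. These cause retinal disease themselves and are carried by FVB and C57BL/6N, respectively. Watch for germline deletion too.
- Mark dorsal and record left or right so you can identify nasal. Remove the cornea and lens, and fix for an hour in 4% PFA. Sink in 30% sucrose and cut 12 µm nasotemporal sections through the optic nerve head. Rx-cre deletion can be complete nasally but patchy elsewhere, so the usual dorsoventral cut can understate the loss.
- Confirm gene loss in your first oriented retinas, ideally by staining for the protein. The nasal bias may not hold in your colony, so follow your own map.
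- With DAPI, measure thickness or nuclear rows every 500 µm from the nerve, blind, on three sections per mouse. Plot against position, with the mouse as your n. Make nasal retina your main comparison with controls, and report temporal separately.
- Stain for rhodopsin, cone arrestin and GFAP. Rhodopsin stranded in cell bodies often precedes death in cilia mutants.

Practice on spare eyes while breeding, because oblique cuts exaggerate thickness. Rx-cre deletes early, in progenitors of all retinal layers, so if layering is already disturbed at two weeks, follow up with rod-specific iCre75.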